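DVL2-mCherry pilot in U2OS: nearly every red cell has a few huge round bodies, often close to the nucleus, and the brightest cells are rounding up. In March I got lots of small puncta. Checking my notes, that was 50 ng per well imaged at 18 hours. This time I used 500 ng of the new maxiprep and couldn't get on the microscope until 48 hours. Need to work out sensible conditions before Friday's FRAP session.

This is almost certainly overexpression, since I used ten times the DNA and gave it 30 extra hours. DVL2 condensates grow and merge as levels rise, and the brightest cells rounding up fits toxicity. I'll go back to 50 ng and 18 hours, and skip the current cells for FRAP because huge bodies in sick cells may recover quite differently.

The new maxiprep is the other variable, through either a wrong concentration or endotoxin. I'll remeasure it, then run 10, 25, 50 and 100 ng in the March well format, topping up with empty vector to keep total DNA and reagent constant. I'll include a reagent-only well and 50 ng of the March prep, if any is left. If only the new prep looks bad at 50 ng, I'll use the old one or make an endotoxin-free prep. If reagent alone causes rounding, I'll use less and change the medium after 4 to 6 hours.

For Friday, I'll seed on glass on Wednesday and transfect on Thursday at about 60 to 70% confluence, 18 hours before my slot. If there's no time for the pilot, I'll set up 25, 50 and 100 ng and choose at the microscope. If the booking moves, the transfection moves with it, and a second set transfected a few hours later covers a delay on the day.

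At the microscope, I want 37 °C, CO2 or HEPES, and dim, flat cells with many separate puncta. I'll start with 5 to 10 prebleach frames, bleach by about 70%, then image every 0.5 to 1 second for two minutes, extending if recovery hasn't plateaued. I'll aim for 15 to 20 cells, with similarly sized puncta, plus background and unbleached reference regions for correction. Small puncta drift out of focus, so I'll pick slow movers. Recording each cell's prebleach brightness at fixed settings will show whether recovery depends on expression.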